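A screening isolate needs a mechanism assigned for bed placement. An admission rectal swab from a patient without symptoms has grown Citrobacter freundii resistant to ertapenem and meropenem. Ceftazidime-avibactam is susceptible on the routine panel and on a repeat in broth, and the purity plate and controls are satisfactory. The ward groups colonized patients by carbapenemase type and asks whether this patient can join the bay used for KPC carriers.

Keep the patient separate until the enzyme has been identified directly. Although avibactam has no effect on metallo-β-lactamases (MBLs), some active producers test susceptible, apparently because standard media give these enzymes too little zinc. Neither a broth repeat nor satisfactory controls exclude this, and its frequency varies among collections.

1. Enter a provisional result. KPC, OXA-48-like enzymes, and AmpC or ESBL with porin loss are more probable, but an MBL is still a candidate.
2. Run PCR or a lateral flow assay that includes NDM, VIM and IMP alongside KPC and OXA-48-like enzymes. This is the decisive step.
3. If neither is available, or an MBL gene accompanies the susceptible MIC, measure activity. Prepare two broth suspensions of the isolate, one containing 5 mM EDTA. Incubate a 10 µg meropenem disk in each for four hours, move the disks to a lawn of susceptible E. coli, and incubate overnight.
4. Read the disk without EDTA first. Provided it shows carbapenemase activity, a gain of 5 mm or more with EDTA indicates an MBL. A smaller gain can occur when a serine carbapenemase is also present.
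5. If a carrier shows no activity, sequence the gene for truncation or other damage. Do not attribute its susceptibility to zinc.
6. On finding an MBL, mark the ceftazidime-avibactam result unreliable and notify infection control and the treating team.
7. To investigate an active enzyme, repeat the MIC in replicate in plain medium and with several zinc sulfate additions spanning about 0.07–0.17 mM. Include growth controls and control strains. Resistance often emerges, but its absence does not exclude an MBL. This approach rests on few isolates and test systems, so judge it by your own paired results. Never report from supplemented media, which are unvalidated and may distort other drugs' MICs.
8. To gauge the problem locally, test every carbapenem-resistant screening isolate for MBL genes and calculate the fraction of carriers called susceptible.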